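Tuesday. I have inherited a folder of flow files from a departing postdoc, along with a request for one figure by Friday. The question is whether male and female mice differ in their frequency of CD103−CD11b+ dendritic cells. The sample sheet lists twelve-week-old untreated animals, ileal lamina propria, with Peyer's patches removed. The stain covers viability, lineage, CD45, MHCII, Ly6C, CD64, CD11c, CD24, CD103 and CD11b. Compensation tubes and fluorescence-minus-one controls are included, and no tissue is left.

Before drawing anything, I should decide whether this stain can support the label "dendritic cell." I remember that CD64 is not enough for this subset in the colon, where some macrophages lack it and settle in the same gate. Sorting that out takes CD26 alongside CD14, because some true dendritic cells there are CD14+ as well. I have neither marker.

But the sheet says ileum, from untreated adults. Those two CD14+ populations are essentially missing from resting small intestine, so I have no reason to request new mice or to soften the population's name.

I will check compensation, then work down from live singlets to lineage-negative CD45+MHCII+ cells. Ly6C+ and CD64+ events come out next. From what is left I will take CD11c+CD24+ cells and read off the CD103−CD11b+ quadrant, placing its edges with the minus-one controls. Every file gets the same template.

The figure will show these dendritic cells as a percentage of live CD45+ cells, with one point per mouse, grouped by sex. Friday is manageable.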